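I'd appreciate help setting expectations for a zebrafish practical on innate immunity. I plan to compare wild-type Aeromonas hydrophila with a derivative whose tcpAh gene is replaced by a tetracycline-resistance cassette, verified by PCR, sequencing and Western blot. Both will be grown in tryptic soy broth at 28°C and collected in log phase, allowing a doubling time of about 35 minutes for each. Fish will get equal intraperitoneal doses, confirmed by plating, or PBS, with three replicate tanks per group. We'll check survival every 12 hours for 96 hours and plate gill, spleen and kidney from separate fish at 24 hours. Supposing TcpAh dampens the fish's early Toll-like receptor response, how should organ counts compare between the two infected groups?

You should expect lower counts in fish given the tcpAh deletion strain. If TcpAh dampens early Toll-like receptor signalling, losing it allows a prompter cytokine response and better recruitment of neutrophils and macrophages, so more bacteria should be cleared by 24 hours.

The same pattern could arise if the resistance cassette simply made the mutant grow slowly. That would need an appreciable growth penalty, though, and you are working with a doubling time of about 35 minutes for both strains at 28°C, which is also a normal zebrafish temperature. Both are collected in log phase, and plating confirms equal viable doses. With growth matched, a general handicap is an unlikely explanation for a substantial difference in organ load.

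The straightforward prediction therefore holds. Wild-type infection should give more colony-forming units in spleen, kidney and gill, probably most clearly in the first two, while PBS controls should yield few or no Aeromonas. The size of the gap will depend on dose, but fish given the mutant should carry fewer bacteria and survive better over 96 hours.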